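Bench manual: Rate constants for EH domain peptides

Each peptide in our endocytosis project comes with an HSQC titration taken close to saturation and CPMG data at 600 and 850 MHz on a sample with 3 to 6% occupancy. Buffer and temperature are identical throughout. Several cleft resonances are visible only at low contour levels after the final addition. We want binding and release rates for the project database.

1. List the cleft peaks that stay dim, allowing for leftover free-bound broadening. They may mark exchange between bound conformers, which adds greatly to the bound R2.

2. Obtain Kd from fast-exchanging titration peaks or lineshapes. An equal-R2 dispersion fit can mistake fast bound relaxation for low occupancy, making binding look roughly ten times weaker while returning accurate shifts.

3. Freeze occupancy at pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd and P and L are total sites and ligand. This stops the population from compensating.

4. Float free and bound R2 independently for each residue and field in a Bloch-McConnell fit, with a common kex and one |Δω| per residue. Together with step 3, this is the essential correction.

5. Compute koff = (1 − pB)kex and kon = koff/Kd. Repeat across the Kd and concentration uncertainties, because bound R2 can soak up those errors too.

6. Run the equal-R2 model as well and record both off-rates, since the bias has not been widely characterized. The constrained version should fit no worse, keep the shift agreement, and assign high bound R2 to your listed residues.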